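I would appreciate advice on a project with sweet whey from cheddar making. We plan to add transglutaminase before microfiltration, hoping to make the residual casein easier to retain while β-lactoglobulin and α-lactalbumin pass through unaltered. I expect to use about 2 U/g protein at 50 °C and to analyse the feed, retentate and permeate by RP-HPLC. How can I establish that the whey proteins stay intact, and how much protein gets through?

Judge intactness with a non-reducing gel before relying on any whey peak. In pasteurized skim milk, Activa YG causes a dose-dependent fading of the whey monomer bands, although the RP-HPLC whey peaks can become larger. It is not established that cheese whey behaves this way, but the same gel is the place to begin.

1. Divide one lot of whey into portions receiving 0, 1, 2 and 3 U/g protein. Incubate all of them for 30 minutes at 50 °C and give them identical inactivation heating, starting with 30 minutes at 63 °C. Keep an additional enzyme-free portion out of that last step to reveal any effect of the heat on your material.

2. Run equal protein loads by non-reducing SDS-PAGE on a 4–20% gradient gel with milk protein standards. Compare the treated whey monomer bands with those of the heated zero-dose portion. This is the decisive step, and another RP-HPLC method is no substitute. Fading means monomer loss even if the peaks are steady or larger.

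3. Treat that result as qualitative. If you need a percentage, try calibrated densitometry first.

4. If anything changes and you want to attribute it to cross-linking, first analyse whey given the same dose of previously inactivated enzyme by both HPLC and the gel. That checks the preparation's other ingredients. Run a reducing gel as well, since disulfide-linked aggregates also take protein out of the monomer bands.

5. For bulk transmission, bring permeate and retentate samples to pH 4.6, remove the precipitate with a 0.45 µm filter, and measure filtrate protein as Dumas nitrogen × 6.38. Divide the permeate concentration by the retentate concentration. This assay may count enzyme-modified whey protein, so good transmission does not demonstrate intactness.

Report transmission from the nitrogen ratio, and describe the whey proteins as preserved only at doses where their bands match the heated control.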